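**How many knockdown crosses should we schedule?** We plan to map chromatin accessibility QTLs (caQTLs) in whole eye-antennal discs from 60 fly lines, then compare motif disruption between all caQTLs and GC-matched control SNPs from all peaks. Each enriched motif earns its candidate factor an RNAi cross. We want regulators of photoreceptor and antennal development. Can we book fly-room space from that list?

**Best answer:** Base composition is the usual worry, but your GC matching covers it. My concern is that one score spans parts that behave differently. Whatever doesn't respond drags the combined effect toward zero. Psychologists meet this when they switch a practised key-press sequence: people soon adapt, so averaging the whole block probably understates the initial slowing.

A photoreceptor factor likewise acts at few peaks, and unrelated caQTLs swamp it. You would book too few crosses, omitting the regulators you want.

Before booking, test within each cell type's accessible regions. Take these from a single-cell ATAC atlas of the same tissue and stage, which needn't involve your lines. Restrict both caQTLs and tested, non-associated SNPs to each set, run Fisher's exact test on altered versus unaltered motifs, and correct across all motifs and sets. Add the pooled hits, group redundant motifs, and count your crosses from that list.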